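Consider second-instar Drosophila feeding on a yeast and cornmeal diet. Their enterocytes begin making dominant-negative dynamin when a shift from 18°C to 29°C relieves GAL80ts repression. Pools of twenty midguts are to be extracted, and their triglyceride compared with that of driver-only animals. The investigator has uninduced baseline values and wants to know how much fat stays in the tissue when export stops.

The usual choice is a day of induction, which wrongly assumes that lipid keeps accumulating. For stored lipid L,

dL/dt = uptake + synthesis − export − consumption.

Early loss of export makes this positive. If uptake later fails, it can turn negative, and the store drains. That mechanism is untested, but droplets do rise over 3 to 6 hours and are strongly reduced by 24. A late extract could thus show no excess, or even a deficit. Harvest both genotypes at about 6 hours, and confirm loading in siblings with Nile red, because the exact peak is not established.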